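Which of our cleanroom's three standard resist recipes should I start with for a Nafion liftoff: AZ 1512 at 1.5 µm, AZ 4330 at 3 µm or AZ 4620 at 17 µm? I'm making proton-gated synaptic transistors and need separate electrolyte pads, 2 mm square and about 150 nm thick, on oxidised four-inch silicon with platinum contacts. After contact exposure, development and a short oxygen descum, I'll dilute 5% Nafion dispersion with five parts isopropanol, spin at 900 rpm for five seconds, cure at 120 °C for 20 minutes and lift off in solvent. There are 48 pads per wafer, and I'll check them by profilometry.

A resist recipe sets the height of the wall around each opening. The usual liftoff rule asks for a wall several times the film thickness, which makes 1.5 µm look ample for 150 nm. That reasoning assumes the spin deposits 150 nm regardless of the resist, and the stated recipe has to be able to supply that much polymer.

Diluting 5% dispersion sixfold leaves roughly 0.9% solids by mass. Dry Nafion has a density near 2 g/cm³ and the liquid near 0.8, so the solids occupy about 0.35% by volume. A 150 nm pad therefore needs the polymer from about 40 µm of liquid. A thin alcoholic dispersion spun at 900 rpm for five seconds leaves something of order 10 µm on a flat surface, which dries to a few tens of nanometres.

Such a short spin probably ends with the film still wet, so the openings can act as wells, and their depth helps determine how much Nafion remains. A filled 1.5 µm well holds enough for about 5 nm, a 3 µm well about 10 nm, and a 17 µm well about 60 nm. Liquid standing above the rim and concentration by evaporation add to these figures, while drainage from such wide openings subtracts from them. The estimates are rough, but only the thickest resist brings the target within plausible reach.

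The usual objections to thick resist carry little weight here. Losing a few micrometres of resolution is immaterial on a 2 mm pad. The 120 °C cure may round the walls and slow stripping, but it affects all three resists, and a tall wall offers the best chance of a break in the coating. Uneven drying remains a risk, so thickness should be read across the pad interior, away from any raised rim.

Start with AZ 4620 at 17 µm, and take one wafer through liftoff and the planned profilometry before coating more. If the interiors are near 150 nm, keep the recipe. Otherwise, keep the resist and scale the Nafion concentration by approximately the ratio of target to measured thickness.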